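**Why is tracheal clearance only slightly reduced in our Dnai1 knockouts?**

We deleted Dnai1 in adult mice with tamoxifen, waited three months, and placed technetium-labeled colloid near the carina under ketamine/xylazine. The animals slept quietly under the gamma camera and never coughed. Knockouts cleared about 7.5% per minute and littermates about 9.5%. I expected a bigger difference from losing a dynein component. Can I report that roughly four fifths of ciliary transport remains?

**Best answer**

Not from these scans. Even quiet exhalation pushes mucus toward the mouth, so mice with completely immotile cilia can clear at around 80% of normal. You cannot subtract this as background, because airflow adds little when cilia work and takes over when they fail.

Repeat both genotypes without breathing:

1. Euthanize by ketamine/xylazine overdose, confirm death, and continue immediately with the airways intact.
2. Keep the body horizontal at 37°C and place subcutaneous radioactive alignment markers.
3. Slowly deposit about 150 nL of technetium-99m sulfur colloid (10 µCi) near the bifurcation.
4. Start imaging within about 30 seconds and record for 15 minutes, excluding the stomach.
5. Plot 100 × (1 − remaining counts/initial counts), fit roughly the first five minutes, and report 100 × knockout slope/control slope.

Healthy cilia keep transporting after death, whereas clearance without them drops to about zero.

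Results differ between labs, so check that your euthanized controls approach their live rate and that known immotile mice barely clear. Slow controls suggest cooling, delay or cannula damage.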